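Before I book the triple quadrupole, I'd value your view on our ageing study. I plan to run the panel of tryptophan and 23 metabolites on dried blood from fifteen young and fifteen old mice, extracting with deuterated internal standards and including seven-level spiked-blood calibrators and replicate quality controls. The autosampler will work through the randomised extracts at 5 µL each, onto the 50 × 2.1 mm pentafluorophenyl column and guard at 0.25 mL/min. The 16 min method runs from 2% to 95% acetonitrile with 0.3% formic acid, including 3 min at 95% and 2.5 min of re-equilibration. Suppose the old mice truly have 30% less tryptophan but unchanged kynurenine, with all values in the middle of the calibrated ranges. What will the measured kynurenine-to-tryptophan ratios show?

I start from what the instrument counts, which is ions with a chosen precursor mass, fragment mass and retention time, relative to an internal standard. Could something else contribute to kynurenine at m/z 209? Tryptophan is at 205, and its natural isotope contribution four units higher is negligible. A deuterated tryptophan standard could contribute at 209, but the two compounds should separate on this column, and every extract receives the same amount. To erase the expected change, interference would have to hide most of a 30% difference, which is implausible at mid-range concentrations.

Next I wonder whether blood phospholipids could accumulate and suppress ionisation, or whether re-equilibration is too brief. The column holds roughly 0.12 mL, so the wash supplies about six column volumes and re-equilibration about five, somewhat fewer after allowing for the guard and dwell volume. That is modest, but it is the same for each injection. Co-eluting deuterated standards correct most suppression, randomisation keeps residual drift from tracking age, and the quality controls would reveal it. If the groups were truly identical, I would expect overlapping ratios, since neither mechanism should produce an age difference approaching 40%.

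I therefore expect the old mice to show a kynurenine-to-tryptophan ratio about 1/0.70, or 1.43 times that of the young mice. A young ratio of 0.020, for example, would become about 0.029. I would book the instrument and report both concentrations alongside the ratio, because this rise comes entirely from lower tryptophan and does not by itself demonstrate increased IDO or TDO activity.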